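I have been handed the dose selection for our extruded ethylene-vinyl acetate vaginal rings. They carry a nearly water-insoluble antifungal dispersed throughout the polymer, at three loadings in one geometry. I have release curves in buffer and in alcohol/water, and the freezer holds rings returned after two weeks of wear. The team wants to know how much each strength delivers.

Scaling from alcohol/water could overpredict delivery. The scant vaginal fluid can apparently saturate despite continuous absorption, so beyond some loading, extra drug adds almost nothing. Overlapping buffer curves would warn me, but the evidence for this is thin, so I'll check whether worn rings of different strengths lost equal masses. Then I'll fit each sink curve as a burst plus two exponentials, hold the amounts fixed, and divide both rates by (1 + γ). Each loading gets its own γ, chosen so that day-14 release equals loading minus mean residual drug.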